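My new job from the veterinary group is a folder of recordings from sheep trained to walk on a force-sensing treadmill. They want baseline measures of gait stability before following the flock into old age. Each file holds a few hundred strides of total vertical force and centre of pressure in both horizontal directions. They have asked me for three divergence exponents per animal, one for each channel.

I shouldn't assume one stride suits every channel. In people, log divergence climbs quickly for roughly 0.5–0.75 stride in vertical force, 1.5–2 in lateral centre of pressure and longer fore-aft, which period doesn't predict. One window would catch different phases.

Those are rough visual timings, and sheep may differ, so I'll plot each curve to its plateau. I'll take the slope between its first crossings of 10% and 90% of the way from its starting value to its maximum. Then I'll inspect the fits and nudge the limits, abandoning the rule wherever slow growth dominates the height.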